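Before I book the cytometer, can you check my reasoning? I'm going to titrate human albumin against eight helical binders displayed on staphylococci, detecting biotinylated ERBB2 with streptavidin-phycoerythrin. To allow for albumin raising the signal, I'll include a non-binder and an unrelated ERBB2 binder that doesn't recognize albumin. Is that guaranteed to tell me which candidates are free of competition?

Run that unrelated binder at every albumin concentration, from 0 through 300 to 600 µM, with ERBB2 held fixed. It will expose the rise that albumin produces in proteins that keep binding, which your non-binder cannot show. It won't certify anyone free of competition, though. Binders need not rise by equal proportions, so a weakly competed candidate can still go up, and dividing by the reference won't recover its true curve.

Start your analysis with the controls. An increase confined to the reference marks a moving baseline, whereas an increase in both raises suspicion of nonspecific staining. A decrease in the reference suggests that something is interfering with the target or its detection. Two steady controls justify a flat baseline.

Next, sort the eight candidates. Treat those that drop against a stable or increasing reference as likely to be competed. Record those that increase with it as retaining ERBB2 binding. Go ahead and book the run, and reserve surface plasmon resonance for any candidate whose affinity you want to say has changed.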